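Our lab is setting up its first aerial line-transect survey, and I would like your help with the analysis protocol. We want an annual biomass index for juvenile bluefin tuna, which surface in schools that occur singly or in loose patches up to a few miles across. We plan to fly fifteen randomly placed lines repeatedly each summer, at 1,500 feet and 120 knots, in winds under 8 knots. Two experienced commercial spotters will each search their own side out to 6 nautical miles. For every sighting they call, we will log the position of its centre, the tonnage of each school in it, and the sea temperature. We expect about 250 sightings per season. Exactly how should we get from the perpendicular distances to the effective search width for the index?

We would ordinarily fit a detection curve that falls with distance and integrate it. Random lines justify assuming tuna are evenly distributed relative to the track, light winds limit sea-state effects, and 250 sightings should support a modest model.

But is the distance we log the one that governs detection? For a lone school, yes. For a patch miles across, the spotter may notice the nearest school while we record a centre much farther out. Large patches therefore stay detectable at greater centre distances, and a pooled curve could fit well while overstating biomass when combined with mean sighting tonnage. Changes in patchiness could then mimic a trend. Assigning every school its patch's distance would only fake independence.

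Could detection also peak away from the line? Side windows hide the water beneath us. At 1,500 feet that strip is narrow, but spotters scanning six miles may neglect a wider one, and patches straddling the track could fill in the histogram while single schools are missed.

Those straddling patches raise another question: does one sighting mean the same thing at every distance? Our spotters work separate sides, so each could call part of a patch lying across the track. Five miles out, the same schools could be a single call. We would see fewer, larger sightings with distance, and a detection curve would inflate biomass by replacing fish we had never missed. A size covariate could not tell that from real loss.

We can distinguish them because we log every school's tonnage, and regrouping changes neither the number of schools nor their combined weight. So we should first total both by one-mile band. If calls decline while those totals hold steady, regrouping is the likely explanation.

We then treat the level range as a strip, excluding bands with a clear deficit. Our effective width is the retained width on both sides, and our index is the tonnage within it divided by width times distance flown. As a precaution, we bootstrap the fifteen lines, repeats together, to check whether noise hides a decline.

We cannot predict how far the plateau extends. Submerged fish remain uncounted, so our confidence covers only a relative index.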